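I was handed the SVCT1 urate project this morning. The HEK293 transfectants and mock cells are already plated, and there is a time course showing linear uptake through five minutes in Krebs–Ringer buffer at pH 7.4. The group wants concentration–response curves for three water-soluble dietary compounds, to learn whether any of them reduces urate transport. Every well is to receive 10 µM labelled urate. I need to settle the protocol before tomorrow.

Is there any reason to change the buffer? There would be if I needed a urate saturation curve, since millimolar urate is hard to dissolve at neutral pH. For that job I would verify tracer uptake at pH 10, expecting SVCT1 to work about as well as usual over five minutes, and run the series there.

But my urate stays at 10 µM, which dissolves comfortably. Only the test compounds rise in concentration, and the question is physiological, so I will keep pH 7.4.

I'll run each dilution series on both cell types for five minutes, including wells without compound and checking that the additions leave the pH unchanged. After washing and counting, I'll divide counts per milligram per minute by counts per microlitre of medium. Then I'll subtract the matching mock clearance and express the remainder as a percentage of the untreated value. Wherever inhibition is deep enough to define a curve, I'll fit an IC50 and report it with its confidence interval and the urate concentration. The existing assay will do.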